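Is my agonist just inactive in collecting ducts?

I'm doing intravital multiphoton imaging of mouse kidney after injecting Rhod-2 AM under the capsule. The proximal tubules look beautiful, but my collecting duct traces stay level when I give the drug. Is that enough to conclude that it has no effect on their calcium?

Level traces arise when cells hold almost no indicator, and your injection route typically leaves collecting ducts that way. Sulfinpyrazone won't rescue them. Instead, micropuncture distal tubules or the surrounding interstitium, slowly introduce 100–200 µM dye and give it half an hour. The evidence is thin, so check for yourself that duct cytoplasm brightens and responds to ATP at the end.

Once loaded, freely flowing ducts may spike about threefold without any drug. Match your baseline's length to the response period, and test changes in mean intensity and spike rate against vehicle.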